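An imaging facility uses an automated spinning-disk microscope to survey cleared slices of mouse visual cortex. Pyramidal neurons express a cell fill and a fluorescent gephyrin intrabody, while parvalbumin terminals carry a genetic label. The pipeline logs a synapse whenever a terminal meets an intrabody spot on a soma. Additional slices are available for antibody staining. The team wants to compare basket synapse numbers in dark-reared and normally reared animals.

**What does the pipeline miss?** It drops real synapses without detectable gephyrin, roughly a fifth to a third on somata, especially small ones. Over half of appositions may lack intrabody signal, although some are bystanders.

**How should the team count?** They should select parvalbumin/VGAT boutons blind to gephyrin, require GABA-A receptor α1 between bouton and soma, and score gephyrin separately. Otherwise, altered gephyrin could mimic altered synapse number.

**What needs checking?** Results elsewhere are mixed, so they should test distance limits against shifted channels and examine some negative contacts by array tomography.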